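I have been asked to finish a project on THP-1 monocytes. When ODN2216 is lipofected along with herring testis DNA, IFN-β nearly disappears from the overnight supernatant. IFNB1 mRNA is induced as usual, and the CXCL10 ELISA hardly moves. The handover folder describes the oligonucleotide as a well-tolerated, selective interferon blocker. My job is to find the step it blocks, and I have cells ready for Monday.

I can't accept "well-tolerated" on the strength of CXCL10. It can escape a global translational shutdown that silences interferon, and transfected G-rich DNA can cause exactly that. With mRNA present and protein missing, I need to measure translation.

I'll compare untreated cells, stimulus plus ODN2216, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines, checking viability throughout.

Polysome profiling comes first. At eight hours I'll add 100 µg/ml cycloheximide, run cytosolic lysate on a 10–50% sucrose gradient and record absorbance at 254 nm. Lost polysomes would mean global shutdown. I'll collect four fractions and add equal foreign RNA to each before extraction and RT-qPCR. A transcript's share is 2^(Ct_spike − Ct_target) divided by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier would show escape.

Without gradients, I can pulse 1 µg/ml puromycin for ten minutes at six hours and blot against total protein, though that only tests global translation. If translation is normal, I'll turn to secretion, stability and assay interference.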